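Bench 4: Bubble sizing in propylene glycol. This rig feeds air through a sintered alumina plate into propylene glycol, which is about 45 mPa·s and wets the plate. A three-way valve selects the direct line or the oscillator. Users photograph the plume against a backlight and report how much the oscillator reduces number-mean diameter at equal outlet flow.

Most newcomers alternate the valve positions to cancel drift. That understates the reduction, because oscillation can leave steady bubbles roughly a third smaller for half an hour, possibly until drying.

1. Start clean and dry, and isolate the cell during tuning, because setup pulses count too.
2. Finish all stabilized steady photographs first, since waiting may not restore their mean, S.
3. Measure the oscillatory mean, O, and report 1 − O/S, which uses the unaffected reference.
4. Recheck steady flow separately, because evidence for this memory across rigs is sparse.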